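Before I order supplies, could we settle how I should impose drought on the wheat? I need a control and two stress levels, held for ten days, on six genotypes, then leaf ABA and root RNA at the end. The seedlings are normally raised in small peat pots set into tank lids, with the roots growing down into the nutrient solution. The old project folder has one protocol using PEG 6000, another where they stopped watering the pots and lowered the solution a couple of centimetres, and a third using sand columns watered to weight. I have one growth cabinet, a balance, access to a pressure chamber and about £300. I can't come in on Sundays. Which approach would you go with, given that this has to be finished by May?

I'd use PEG 6000, which suits your tanks, holds over Sundays and gives clean roots quickly for RNA.

- Aim for no PEG, about -0.3 MPa (150 g/L) and -0.5 MPa (200 g/L), stepping up over three days.
- Use three aerated tanks per treatment, each holding all six genotypes. At 3 L each with one change, you'll need about 6.5 kg, so price that first.
- Swap peat for foam collars, since peat wicks PEG and contaminates roots.
- Confirm stress with the pressure chamber, harvest at one time of day, and rinse, blot and snap-freeze roots immediately.

Sand columns are better if PEG exceeds your budget or you need true drying, but will drift on Sundays. Skip lowering the solution, because the submerged roots would still drink freely. Some pots might not even dry, since roots that cling together can wick solution across a gap that small.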